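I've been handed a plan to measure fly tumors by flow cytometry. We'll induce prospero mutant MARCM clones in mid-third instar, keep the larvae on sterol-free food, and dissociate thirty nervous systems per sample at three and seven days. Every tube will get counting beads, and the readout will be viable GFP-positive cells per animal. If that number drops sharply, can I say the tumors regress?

The obvious worry is that the cytometer will sample different volumes on different days, but the beads take care of that. What bothers me is that a cell has to keep producing something to be counted, throughout a treatment likely to run it down. The hardest-hit cells could be present and never register. Cultures infected with a fluorescent, cell-fusing virus show this: dying cells go dark while still attached, and get scored as uninfected.

For me, a faded neuroblast would land among the ordinary unlabelled brain cells, and I'd call it lost. Dissociation would also destroy the clustering that could have given it away. I would overestimate regression, with nothing in the plots to warn me.

In intact cords on this schedule, mutant neuroblasts become quiescent-like, and many lose GFP while still staining for Miranda, probably because transcription declines. I don't know how many would fall below our cytometer's gate, but a drop alone can't establish cell loss.

I'll reserve sparsely induced siblings at both times for whole mounts, stained for Miranda, GFP, DNA and phospho-histone H3. I'll find the abnormal clusters in the Miranda channel, count all their cells, and then ask how many are green. Only if the Miranda counts fall as well will I pursue regression, by testing for death and differentiation.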